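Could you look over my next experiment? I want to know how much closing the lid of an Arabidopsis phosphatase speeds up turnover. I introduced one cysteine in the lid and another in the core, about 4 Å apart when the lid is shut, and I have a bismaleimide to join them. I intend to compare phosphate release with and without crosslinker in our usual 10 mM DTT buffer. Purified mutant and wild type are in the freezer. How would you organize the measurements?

First establish a control that is really unlocked, by titrating DTT against untreated and crosslinked mutant side by side. Cysteines that close can oxidize spontaneously and hold the lid shut, and 10 mM DTT may not release it. If half your control is locked, even an enormous activation will appear twofold at most.

1. Expect untreated mutant to run as fast as locked enzyme. Use several enzyme dilutions and early time points so that you catch initial rates.

2. Make the reference by reducing the mutant thoroughly, removing the reductant and adding bismaleimide immediately. Maleimides cannot react with cysteines already in a disulfide.

3. Assay untreated mutant, crosslinked mutant and wild type in fresh DTT at 0, 10, 25, 50, 100 and 150 mM. The chemical bridge withstands DTT, so a drop in untreated mutant alone suggests a disulfide. A drop in all three suggests general inhibition. Run phosphate standards at each concentration too.

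4. Plot untreated activity divided by crosslinked activity. Take the lowest concentration and shortest incubation that reach a low plateau. An untested starting point is 100 mM DTT at pH 8 for 30–60 minutes at room temperature.

5. Keep the chosen concentration in both reactions, since desalting or dilution may let the bond return. If your assay cannot tolerate it, use a single-cysteine variant in the same background. You could also cap the reduced cysteines, using that variant to check whether capping impairs turnover.

6. Sample the final reaction conditions, quench with acid and alkylate under denaturing conditions. Check the redox state by mass spectrometry or on a nonreducing gel with oxidized and reduced standards.

Then report the crosslinked rate divided by the verified unlocked rate. Be ready to exceed 50 mM DTT, but trust your own titration, because the evidence comes from one helicase whose disulfide was mainly inferred.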